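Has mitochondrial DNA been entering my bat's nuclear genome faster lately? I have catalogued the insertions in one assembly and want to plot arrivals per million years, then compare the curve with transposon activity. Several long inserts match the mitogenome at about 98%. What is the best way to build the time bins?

Binning those values now could create a false recent burst. Assembly can apparently overwrite old inserts with mitochondrial sequence, so a 90% copy reads as 98% and lands about five times too near the present.

Before plotting, retrieve each locus by its flanks from independent assemblies of your bat or close relatives. Compare identities against one mitogenome, even where presence agrees. Most should match. Rebuild copies that are several points high, or lack comparisons, from flank-anchored long reads. Keep unresolved ones out of the bins and list them as possibly much older.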